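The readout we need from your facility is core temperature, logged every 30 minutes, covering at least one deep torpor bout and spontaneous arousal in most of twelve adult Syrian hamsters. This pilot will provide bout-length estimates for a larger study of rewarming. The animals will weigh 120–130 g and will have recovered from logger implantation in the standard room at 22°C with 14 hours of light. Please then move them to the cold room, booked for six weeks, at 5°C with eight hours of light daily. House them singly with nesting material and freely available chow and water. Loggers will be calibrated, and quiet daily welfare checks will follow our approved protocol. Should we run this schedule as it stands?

I need most of twelve hamsters to enter deep torpor and arouse spontaneously within 42 days. Logging every 30 minutes is adequate for bouts lasting a day or more, and should place an arousal to within about an hour. Adults of 120–130 g are a reasonable size, and surgery will be behind them. Free food doesn't prevent hibernation in this species, which stores food and eats between bouts. Single housing, nests and quiet checks all favour torpor.

Cold and short days are the right signals, but I need to consider the animals' starting state. A short cold-room stay works for animals already prepared for winter. These will come straight from 22°C and 14 hours of light, which is summer to a Syrian hamster. They must first respond to the longer nights, with gonadal regression and thermogenic changes that take weeks. I would expect first deep bouts after roughly two to three months, with wide variation and some animals never hibernating.

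That means preparation could use up the entire booking. A few animals might start by week six, but I can't expect most to complete a bout. Those few would also give a poor planning estimate, since they would be the earliest responders and initial bouts tend to be short.

I could give short days in a warm room first, but that needs another controlled room and still leaves an uncertain delay in the cold. Extending the existing conditions is simpler. Sixteen weeks would require about 5,400 readings per logger.

I wouldn't run the six-week schedule. I would book sixteen weeks at 5°C with eight hours of light, confirming beforehand that the welfare approval covers that duration and that logger battery and memory will last.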